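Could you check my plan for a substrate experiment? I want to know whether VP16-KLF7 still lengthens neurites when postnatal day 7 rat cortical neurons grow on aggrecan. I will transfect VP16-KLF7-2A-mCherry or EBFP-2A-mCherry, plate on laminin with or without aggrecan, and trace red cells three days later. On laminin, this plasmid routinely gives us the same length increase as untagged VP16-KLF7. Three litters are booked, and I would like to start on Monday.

A hasty verdict would reject your linked reporter and cost you weeks of needless cloning. That worry belongs to KLF6, which can lose most of its growth effect when expressed as KLF6-2A-mCherry, and to linked constructs whose function nobody has checked. Those cases call for the untagged gene with a separate reporter plasmid. Your construct already matches its untagged counterpart in the assay that matters, so keep it and start on Monday.

1. Split each litter's neurons across all four combinations of plasmid and substrate, using equal DNA amounts and plating densities.
2. Fix at three days and stain for βIII-tubulin.
3. Trace at least 200 mCherry-positive neurons per condition, blind to treatment.
4. Compare culture means, treating litter as a block. The difference between VP16-KLF7 and EBFP on aggrecan answers your question.

Use the laminin wells to confirm your usual growth increase, and the two EBFP groups to confirm that aggrecan was inhibitory. If both checks pass, you can interpret the aggrecan comparison in the ordinary way.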